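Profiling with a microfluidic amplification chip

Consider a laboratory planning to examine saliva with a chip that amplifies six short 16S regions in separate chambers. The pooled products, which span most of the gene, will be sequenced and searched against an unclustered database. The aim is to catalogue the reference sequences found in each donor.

Most people would take the top hit, trusting the broad coverage. Combining regions does greatly shrink groups of indistinguishable sequences, but in unclustered May 2013 Greengenes, six regions covering about 80% of the gene single out only about 40% of entries. Separate chambers cannot distinguish identical reads. Simulate PCR with the chip's primers on the chosen database, trim to read length, group entries identical throughout, and count those left alone. Set the catalogue's scope from that count, and list each donor's groups with their effective numbers of candidates.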